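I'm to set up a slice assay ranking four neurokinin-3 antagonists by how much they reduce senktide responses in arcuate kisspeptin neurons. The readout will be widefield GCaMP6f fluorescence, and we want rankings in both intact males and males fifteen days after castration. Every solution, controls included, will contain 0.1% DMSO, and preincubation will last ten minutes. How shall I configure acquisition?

Solvent effects come to mind first, but DMSO is the same everywhere.

More important, I need a proportional readout in two differently conditioned tissues. Conditioning can change where a reporter sits before any stimulus, and a reporter that starts high soon hits the instrument's upper limit. Differences above that limit disappear. If I configured everything on intact males, control and partly blocked responses in castrated slices could all reach the same maximum. I'd discard moderate antagonists as inactive, or invent a hormone-dependent resistance.

I couldn't have guessed it from the constitutive promoter, but these neurons can be severalfold brighter at rest after gonadectomy, with seemingly no more indicator protein. The size is poorly established, so I need to see it on our rig.

I'll start with both kinds of slice and the top senktide dose without antagonist. If one configuration can't handle both, exposure and gain stay fixed while I adjust the light to bring the baselines together. My starting target is a 90th-percentile intensity below about 30% of camera range. I'll write down the delivered powers, express inhibition against each group's own controls, and require unsaturated control peaks before testing any compound.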